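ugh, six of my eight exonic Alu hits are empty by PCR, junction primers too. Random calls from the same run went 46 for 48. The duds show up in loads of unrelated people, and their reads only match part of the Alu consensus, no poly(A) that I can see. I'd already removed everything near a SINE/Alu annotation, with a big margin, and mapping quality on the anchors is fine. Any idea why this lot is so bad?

My best bet is 7SL or old Alu-derived sequence near those exons that your mask misses. Alu descends from 7SL RNA, so 7SL genes and pseudogenes give partial matches without a tail, and RepeatMasker labels them srpRNA, which escapes a SINE/Alu filter. Selecting exons enriches for such recurrent artefacts because real insertions there are rare.

1. Intersect the six and their flanks with the full RepeatMasker track, and align the surrounding reference to both Alu and 7SL. If they match, extend your mask. For 7SL, exclude all Alu calls within 200 bp of 7SLRNA annotations, whatever their read support. That width is a starting point, so check that it catches the duds and spares your confirmed calls.
2. If that's clean, BLAT the clipped reads and mates. A shared match elsewhere suggests a paralogue or retrocopy, especially if clips fall at exon boundaries. Exclude those calls.
3. If still unexplained, assemble the reads locally.

Your 46 of 48 suggests the main set is sound.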